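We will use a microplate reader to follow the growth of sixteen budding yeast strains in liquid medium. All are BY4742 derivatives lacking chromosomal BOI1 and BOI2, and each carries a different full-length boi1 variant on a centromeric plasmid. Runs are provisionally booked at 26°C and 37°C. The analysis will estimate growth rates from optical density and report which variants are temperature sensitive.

Each growth curve comes from a well held at one temperature, so it describes that temperature alone. On agar, certain full-length boi1 alleles in this background support growth at 26°C and 37°C yet fail at 35°C. Our two runs could therefore pass a conditional mutant.

As a starting point for liquid culture, we will add runs at 30°C and 35°C, divide each variant's growth rate by the wild-type rate from the same run, and check the calls with dilution spots. Variants that grow at 26°C and fail at any warmer setting will be reported as temperature sensitive, even if they recover at 37°C.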